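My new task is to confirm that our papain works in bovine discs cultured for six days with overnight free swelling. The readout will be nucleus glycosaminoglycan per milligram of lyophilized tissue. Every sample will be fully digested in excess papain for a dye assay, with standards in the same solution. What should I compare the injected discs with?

Most people would worry about leftover enzyme disturbing the assay, but every tube gets excess papain anyway.

I'm more interested in whether a cultured control makes a dependable yardstick. In yeast repair assays, a control plasmid can fail in one mutant, probably because of its telomere repeats, and so exaggerate repair. Likewise, control outer annulus can swell and make papain discs look dehydrated, an inconsistent finding across labs that hydration experiments should check with fresh discs.

For extra water to distort my result, though, it must enter the measurement. Lyophilization removes it, which is why dry mass is the textbook basis for matrix composition.

I'll use ordinary vehicle-injected discs, randomized within each animal and harvested alongside the treated ones. I'll dry about 50 mg of nucleus to constant mass and look for lower glycosaminoglycan with papain.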